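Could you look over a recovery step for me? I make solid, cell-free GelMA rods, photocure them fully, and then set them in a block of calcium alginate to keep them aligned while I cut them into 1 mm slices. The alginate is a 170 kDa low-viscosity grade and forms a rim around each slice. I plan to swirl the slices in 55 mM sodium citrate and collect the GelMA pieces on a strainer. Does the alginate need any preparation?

Use it as supplied. Trouble arises when GelMA is cured around alginate, because long chains can remain enclosed after citrate removes their calcium. That calls for shortening them to about 16 kDa, with three days at 80 °C. Your alginate sits outside already cured rods and disperses straight into the bath.

Swirl in plenty of citrate for about 20 minutes, or until the rims disappear, then strain and rinse. Labs report varying success with alginate removal, so inspect a few slices for leftover coating, using fluorescein-labeled alginate if residue matters.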